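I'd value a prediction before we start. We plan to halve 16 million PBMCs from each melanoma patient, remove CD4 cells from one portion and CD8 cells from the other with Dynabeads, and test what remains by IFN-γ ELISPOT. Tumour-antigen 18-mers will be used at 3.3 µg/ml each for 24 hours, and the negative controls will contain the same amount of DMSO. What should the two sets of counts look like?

Most people would ask about solvent background, but your matched controls account for that. I'm more interested in the symmetry of the design, in which two populations get mirror-image separations and an identical stimulus. Unlike cells needn't have the same requirements, so uniform handling can shortchange one while spending material on support that the other can do without.

Both apply here, in directions known only from observation. Your CD8 counts should be sound. Your CD4 counts may be about 70% lower than they would be with a tenth as much peptide, although the evidence is slim and the cause unknown. You could therefore overlook helper responses. You will also have only 16 wells per subset at 500,000 starting cells each, because half of each subset leaves with the beads.

The CD8 cells on those beads are usable. With no added presenting cells, they give about as many spots as CD4-depleted PBMCs, probably by showing peptide to their fellows. This doesn't extend to captured CD4 cells, which seem to yield only about a third of their usual count.

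Suspend the whole sample at 6 million/ml in PBS with 2% serum, add five to ten anti-CD8 beads per expected CD8 cell, and rock for 20 minutes at 4°C. Clear the unbound cells twice on the magnet, and wash the bound cells twice. Resuspend each fraction in 3.2 ml, for 32 wells apiece. Use 3.3 µg/ml per peptide for CD8 wells and 0.33 for CD4 wells, and confirm those doses by titration in a few responders.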